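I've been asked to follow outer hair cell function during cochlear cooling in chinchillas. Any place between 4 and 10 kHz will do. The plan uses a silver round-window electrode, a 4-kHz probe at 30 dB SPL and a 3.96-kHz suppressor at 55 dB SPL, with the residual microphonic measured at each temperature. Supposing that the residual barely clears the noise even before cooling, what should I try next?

What exactly am I adding up? One wire collects from many sources, which needn't agree in sign. Whenever that happens, a small total can conceal large parts. Worm survival tests have this trouble: a diet reduces early deaths, the curves cross later, and a statistic summed over the whole lifespan finds almost nothing.

My sum runs over position instead of age. The suppressor picks out cells at the probe's traveling-wave peak, where phase rotates so quickly that neighbors' currents largely cancel. I could end up replacing a good electrode or rejecting a healthy ear. At 4 kHz in chinchillas, this residual normally lies about 18 dB below the probe-alone microphonic, even when the spectrum ripples visibly.

So I'd move the suppressor to 8.4 kHz, 2.1 times the probe. It then acts farther toward the base, where probe-driven currents add nearly in phase, and the residual should be only about 8 dB down. I'd stay at 55 dB SPL, since a louder suppressor may conceal lost amplification. Before cooling, I'd require 6 dB of clearance above noise, and I'd label the results as belonging to the 8.4-kHz place.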